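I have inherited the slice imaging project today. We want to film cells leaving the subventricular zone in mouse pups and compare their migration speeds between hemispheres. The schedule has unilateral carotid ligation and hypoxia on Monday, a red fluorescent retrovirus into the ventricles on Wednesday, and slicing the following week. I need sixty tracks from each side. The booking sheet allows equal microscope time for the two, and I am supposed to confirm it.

The two days between Monday and Wednesday are what catch my eye. This vector needs dividing cells, and I will be delivering it just after an insult that kills progenitors, its main targets. Surviving stem cells may be expanding, but there are few of them. Equal microscope time could therefore leave me short of injured-side tracks.

I am borrowing that expectation from limited rat evidence, so I need to check it in our mice. I will count red cells in matched sections 48 hours after injection and again at slicing age, each time taking R as injured over contralateral. Hypoxia-only littermates will show whether the opposite side is a reasonable reference.

The later R sets my booking. If sixty control tracks require F fields, I should allow about F/R injured fields. The earlier R helps with interpretation: if it is already low, I probably have fewer founders or very rapid death.

I will report cell abundance with the speeds. Any speed difference might reflect which cells survived to be filmed, without any individual cell changing its behavior.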